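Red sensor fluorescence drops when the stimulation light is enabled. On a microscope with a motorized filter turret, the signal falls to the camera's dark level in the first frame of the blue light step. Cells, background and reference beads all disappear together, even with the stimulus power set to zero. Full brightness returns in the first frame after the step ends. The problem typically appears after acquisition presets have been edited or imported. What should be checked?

Check which filter cube is assigned to the blue light step. Most likely, the edited preset moves the turret to another position, so red fluorescence no longer reaches the camera. Losing the beads and background at zero stimulus power, with instant recovery, points to the light path and rules out a sensor response.

Run the protocol on a bead slide and watch the turret position as the step begins. If it changes, assign the same cube to imaging and stimulation. For stimulation through the objective, that cube needs an excitation filter and dichroic that deliver both blue light and the sensor's excitation, plus a red emission filter that blocks blue.

If the turret stays put, see whether the step switches off the imaging light or closes its shutter, and set it to stay on. Next, check whether it changes the camera port or emission filter. Comparing against a working preset is quickest, or you can duplicate the red imaging preset and add only the blue trigger.

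Without a suitable cube, deliver blue light from an external LED, or alternate stimulus pulses with red frames, allowing time for the turret to settle. Treat the dark frames already recorded as missing data, and keep a protected copy of the corrected preset.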